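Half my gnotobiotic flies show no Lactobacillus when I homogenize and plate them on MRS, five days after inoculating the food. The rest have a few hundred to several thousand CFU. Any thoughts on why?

My best bet is real variation between flies. Many Lactobacillus strains colonize the gut poorly and are continually replenished by feeding, so loads depend on the food and recent meals. Your lower counts may also be near the detection limit.

- Patchy growth on food is likeliest if negatives cluster by vial. Spread about 50 µL of washed cells at OD 1 over the whole surface, and check whether preservatives or leftover antibiotics inhibit your strain.
- Flies can shed transient bacteria within hours on sterile food or in empty tubes. Sample straight from inoculated vials at a fixed time, matching age and sex.
- Plating 10 µL from 1 mL makes one colony equal 100 CFU. Homogenize each fly in 200 µL and plate half, plus dilutions.
- Processing can lose cells. Keep any ethanol wash brief, rinse well, and incubate for 48 to 72 hours at 30°C, with reduced oxygen if growth is weak. If hand grinding leaves chunks, trapped cells could turn low counts into zeros, so check whether brief bead beating recovers more.

Next time, plate the food and ten flies from each of several vials, and enrich leftover homogenate in MRS broth. Poor food counts implicate the inoculation or diet, while growth only in broth means low loads or poor release. If the food is well colonized and flies remain negative, try a fly-derived strain or reinoculate at every flip.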